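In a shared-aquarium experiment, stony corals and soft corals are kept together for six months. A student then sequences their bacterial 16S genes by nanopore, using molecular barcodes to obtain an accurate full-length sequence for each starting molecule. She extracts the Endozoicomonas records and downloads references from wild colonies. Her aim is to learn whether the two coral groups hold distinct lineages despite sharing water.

Each barcode tags one gene copy, and a single Endozoicomonas cell can supply several divergent copies.

Question 1. Why might a tree of all her sequences mislead her?

It may group them by copy type, splitting one symbiont into several lineages. Uneven recovery of types can then invent or conceal host differences. The size of this error is poorly known, so she should label an unfiltered tree by type and host.

Question 2. How should she prepare the data?

She should find recurring blocks that distinguish copies within complete genomes, then classify both aquarium and reference sequences by them. After withholding uncertain cases, she should realign one type at a time. Perhaps a third will lie outside the commonest type, so she needs to track losses for each coral group.

Question 3. Which clades can she then call host-specific?

She can use host-restricted clades retained in the strict consensus of likelihood, parsimony and Bayesian trees, ideally found in several colonies. One tree is insufficient because roughly two-thirds of its splits may change with the method.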